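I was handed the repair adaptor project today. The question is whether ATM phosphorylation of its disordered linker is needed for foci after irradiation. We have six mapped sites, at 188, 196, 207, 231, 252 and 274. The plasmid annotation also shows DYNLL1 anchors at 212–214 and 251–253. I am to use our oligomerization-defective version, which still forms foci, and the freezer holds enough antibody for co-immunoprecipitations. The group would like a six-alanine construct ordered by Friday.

First I must mark everything DYNLL1 holds and keep my alanines out of it. It binds about eight residues, mostly extending upstream from the anchor. Allowing five before and two after gives 207–216 and 246–255. That protects 252, and also 207, which I would have missed by looking only at anchors.

My main construct therefore changes 188, 196, 231 and 274. Separately, I will make 207 alone, 252 alone and the pair. I must not leave 207 mutated in the single 252 construct, because small defects at tandem motifs add up. With oligomerization gone, even partly weakened binding could erase foci, and the six-alanine version would have me crediting ATM.

I will compare foci and binding with the parent and an anchor-disabled control, all in this backbone, measuring binding before and after irradiation. If irradiation leaves binding unchanged but a substitution lowers it, direct damage is likeliest. That is an inference, which I can check with unphosphorylated wild-type and mutant fragments. If the main construct works, I have cleared only four sites for this readout.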